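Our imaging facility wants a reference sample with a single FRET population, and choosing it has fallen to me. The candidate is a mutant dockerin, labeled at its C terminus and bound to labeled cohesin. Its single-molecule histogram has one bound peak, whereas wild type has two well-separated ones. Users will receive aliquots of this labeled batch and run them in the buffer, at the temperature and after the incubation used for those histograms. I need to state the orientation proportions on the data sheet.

The molecules going to users are the very ones that were measured, dyes included, under matching conditions. That settles how I read the histogram.

A vanished peak can mislead when a mutant is characterized with a dye and then used without it. The dye may disfavor one orientation and make a feeble mutation seem decisive, so the unlabeled protein needs its own measurement. Here nobody will use unlabeled protein. Whatever share of the work the dye does, it will do in every aliquot, and a dye-free assay would not change my answer.

I will take the proportions straight from FRET. I will select events with an active donor and acceptor, use the wild-type peaks to locate the two orientations, and fit the mutant histogram. Each fraction is its peak area divided by the total bound area. For the absent peak, I will give an upper limit based on background and event count. The sheet will say that this labeled complex shows one detectable orientation under the stated conditions, and I can release it.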